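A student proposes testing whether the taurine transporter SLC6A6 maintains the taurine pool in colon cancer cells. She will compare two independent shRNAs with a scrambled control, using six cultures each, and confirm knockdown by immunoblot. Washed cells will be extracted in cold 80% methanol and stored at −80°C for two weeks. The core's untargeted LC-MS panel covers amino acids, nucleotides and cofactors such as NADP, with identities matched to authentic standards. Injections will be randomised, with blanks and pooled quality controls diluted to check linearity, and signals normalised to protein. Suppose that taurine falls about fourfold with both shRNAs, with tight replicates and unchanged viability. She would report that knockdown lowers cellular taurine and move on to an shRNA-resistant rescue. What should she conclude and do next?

Let's start with whether a fourfold drop in that peak really means less taurine in the cells, since everything else hangs on it. The best alternative would be something happening during preparation. Some metabolites on that panel, particularly redox cofactors, can change during extraction and storage. But taurine is a very stable, soluble sulfonic acid, and two weeks at −80°C after cold methanol should not trouble it. Its precursor hypotaurine can oxidise to taurine, though that would need a large precursor pool that differed between groups to account for this result.

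What about the wash? Cells do release taurine when they swell, but all the cultures get the same handling, and viability is unchanged. We would need both hairpins to cause a large, reproducible leak during washing, which is a stretch beside simply reducing uptake. Carryover from the medium would tend to add a similar background everywhere and shrink the difference.

Then there is the instrument. Ion suppression could distort a polar compound's signal, but these are matched extracts of the same cells, and the diluted pools check that the response is proportional. Authentic standards support the identity, randomisation deals with drift, and blanks reveal background. Protein normalisation is hardly going to conceal a fourfold difference in the amount of material, either.

That leaves the biology. I know SLC6A6 as the main sodium- and chloride-dependent taurine importer, and serum-containing medium supplies taurine, so both the direction and the size make sense. A shared off-target effect is unlikely with two independent hairpins and confirmed protein loss, and her proposed rescue is exactly the test for what doubt remains.

So none of these alternatives comes close to the straightforward reading, and I would be quite confident in it. She should report that SLC6A6 knockdown lowers cellular taurine about fourfold in these cells under these culture conditions, supporting a role in maintaining the pool. Then she should go straight on to the shRNA-resistant rescue as planned, where I would expect taurine to come back up.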